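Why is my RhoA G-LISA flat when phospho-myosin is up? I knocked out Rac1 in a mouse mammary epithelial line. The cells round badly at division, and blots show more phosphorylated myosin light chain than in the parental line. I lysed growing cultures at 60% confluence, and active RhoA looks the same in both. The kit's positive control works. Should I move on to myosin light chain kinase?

**Best answer:** Check G2 cells before dropping RhoA. Rac1 loss can raise its activity just before mitosis, and a growing culture dilutes that signal with cells in other phases. For each genotype, prepare asynchronous, G1/S (double thymidine block) and G2 dishes (about 9 µM RO-3306 for 16–20 hours). Lyse at the end of the block, since the lines may enter mitosis at different speeds. Compare genotypes within each condition in at least three independent experiments. Evidence for this timing is limited, so let all three conditions show whether it holds in your line.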